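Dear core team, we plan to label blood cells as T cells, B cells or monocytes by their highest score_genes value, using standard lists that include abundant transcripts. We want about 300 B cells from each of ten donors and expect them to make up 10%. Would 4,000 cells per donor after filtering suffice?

Your yield depends on a contest between scores, and a built-in advantage for one can steal counts from the others. Binned controls do create such advantages, because they match abundant markers poorly and shift each list differently. Among close relatives, such as naive and memory B cells, this can put nearly everything under one label, so expression-matched controls are the default there.

The shift has to rival the biological difference to do that. You are separating distinct lineages, whose markers differ so strongly that standard scoring labels them well. Keep score_genes and budget normally. At 10%, 4,000 cells should give about 400 B cells per donor, leaving a reasonable margin over your target.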